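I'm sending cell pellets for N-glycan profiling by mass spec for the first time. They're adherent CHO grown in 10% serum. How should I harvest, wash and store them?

Wash the cells thoroughly on the dish, scrape them, and freeze them as dry pellets. Washing matters most, because serum glycoproteins contribute bovine glycans to the profile. About 5 to 10 million cells per sample is usually enough, but check your facility's requirement.

1. Grow three replicate cultures per condition and harvest at a consistent density, around 80 to 90% confluence. A 10 cm dish each is a reasonable start, with a spare for counting.
2. Remove the medium and gently rinse three times with 10 mL of ice-cold PBS.
3. Scrape into cold PBS. Avoid trypsin, which strips surface glycopeptides. If scraping is awkward, use PBS with 2 to 5 mM EDTA for 5 to 10 minutes.
4. Spin at 300 to 500 × g for 5 minutes at 4 °C. Wash twice more in PBS, moving to a fresh microcentrifuge tube for the last wash.
5. Remove all the liquid and snap-freeze in liquid nitrogen or on dry ice.
6. Store at −80 °C, where pellets keep for months, and ship on dry ice without thawing.

Don't add detergent, fixative or freezing medium. Send an aliquot of unused complete medium too, so that serum-derived peaks can be identified, and tell the facility if sialylation matters to you, since that affects their sample preparation.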